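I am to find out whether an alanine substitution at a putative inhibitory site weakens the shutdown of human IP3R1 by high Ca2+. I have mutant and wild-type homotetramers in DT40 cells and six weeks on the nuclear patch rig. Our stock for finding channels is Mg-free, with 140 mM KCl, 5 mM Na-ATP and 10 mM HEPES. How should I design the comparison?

That stock pushes a modulator to its limit, which suits finding channels. But a protein driven hard by one regulator may stop showing a fault in its response to another. Here free ATP tunes Ca2+ sensitivity with an EC50 near 150 µM, and without Mg2+ I would have about thirty times that. A defective mutant can then shut down just like wild type, for reasons still unsettled, and I would wrongly dismiss the site.

Since saturating ATP can hide the whole defect, and changing IP3 won't uncover it, my primary comparison will use 100 µM Na-ATP and 1 µM IP3 without Mg2+. I'll cover 0.05 to 300 µM free Ca2+, chelator-buffered and measured, concentrating replicates on the wild-type falling limb above 10 µM. Then I'll repeat at 5 mM ATP, with Ca2+ recalculated, to test for ATP dependence.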